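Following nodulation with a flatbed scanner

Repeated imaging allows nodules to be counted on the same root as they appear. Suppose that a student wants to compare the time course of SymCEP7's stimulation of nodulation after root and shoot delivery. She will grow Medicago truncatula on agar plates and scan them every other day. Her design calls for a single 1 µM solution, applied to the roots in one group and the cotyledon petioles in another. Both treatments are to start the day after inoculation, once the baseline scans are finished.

Each route needs its own concentration. Matching the doses looks like a fair comparison, but 1 µM SymCEP7 increases nodule number from the roots and decreases it from the petioles. The student's shoot group would not show the stimulation she wants to follow. Petioles give extra nodules at 10 pM to 10 nM, and no detectable change at 100 nM. Nor can both groups share a low dose, since roots show no detectable increase at 10 nM or below.

The experiment should run as follows.

1. Grow seedlings on sloped, nitrogen-free Fåhraeus agar at 23°C with 16-hour days, keeping the shoots off the medium.
2. Prepare 1 µM peptide in sterile water for the roots. Dilute a portion a hundredfold, to 10 nM, for the shoots, and filter sterilize both.
3. About 48 hours before inoculation, treat the roots of the root group with 500 µl of the 1 µM solution.
4. When the seedlings are four days old, take the baseline scans. Then place 10 µl of the 10 nM solution on the cotyledon petioles of the shoot group.
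5. In the same session, inoculate all roots with 500 µl of Sinorhizobium meliloti Sm1022 at an OD600 of 0.01.
6. Bring each petiole droplet back to 10 µl daily for five days. Throughout, give each route a water control on the same schedule.
7. Scan as planned, and make the final count 14 days after inoculation.

This order also moves the dosing earlier, as shoot treatment begun a day after inoculation should not be expected to add nodules. The evidence for that cutoff and for the two-day root lead is slim, and a group with a different start time would test either one.

The student should plot nodule number against days since inoculation, and compare the gain over water for 10 nM on shoots with the gain for 1 µM on roots.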